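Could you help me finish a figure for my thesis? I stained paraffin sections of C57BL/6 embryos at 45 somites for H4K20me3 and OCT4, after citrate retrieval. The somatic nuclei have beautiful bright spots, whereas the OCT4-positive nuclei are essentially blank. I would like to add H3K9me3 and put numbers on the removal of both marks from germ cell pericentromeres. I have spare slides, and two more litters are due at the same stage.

Those blank nuclei may still carry H4K20me3. Routine preparation can produce exactly this picture at E11.5, even after citrate retrieval and with perfect somatic staining. Although overfixation is the usual suspect, it is extra fixation that preserves the signal, so harsher retrieval is not where I would start.

Fix one litter for three hours in ice-cold 4% paraformaldehyde and cut cryosections, which H3K9me3 needs for reliable staining. After a PBS wash, post-fix the slides for 30 minutes at 37 °C; 4% paraformaldehyde is a sensible choice. Rinse, block and stain without retrieval. Since this rests on limited qualitative evidence, process a matching slide with just ten minutes at room temperature.

Use the other litter fresh. Dissociate the gonads and let the cells dry slowly on slides coated with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2.

Measure whole-nucleus and pericentric mean intensities in both cell types at fixed settings. Write “removal” only if both preparations show it. More probably, H4K20me3 will be substantially reduced and H3K9me3 largely retained.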